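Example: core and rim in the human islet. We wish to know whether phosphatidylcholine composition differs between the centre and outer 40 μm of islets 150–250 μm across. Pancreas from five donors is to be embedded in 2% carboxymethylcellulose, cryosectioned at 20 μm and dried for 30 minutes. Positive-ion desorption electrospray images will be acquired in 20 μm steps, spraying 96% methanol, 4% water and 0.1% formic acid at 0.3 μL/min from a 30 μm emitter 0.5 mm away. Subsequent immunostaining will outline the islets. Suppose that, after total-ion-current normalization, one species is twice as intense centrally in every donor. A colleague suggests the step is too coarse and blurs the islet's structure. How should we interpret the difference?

The difference is best read as a real central enrichment of that species relative to the other ions detected. A 20 μm step gives roughly 8 to 12 pixels across an islet and two across the rim, enough to compare two broad zones, although not individual cells.

Resolution also depends on the spray footprint, which should be a few tens of micrometres with such a narrow, close emitter and low flow. Mixing between core and rim would shrink their difference. Mixing with surrounding exocrine tissue could dilute an islet-specific lipid at the rim, but even a pixel centred on the boundary samples about half islet, and those farther in sample more. As a rough estimate, with similar total ion yields, a 50 μm footprint would make a uniform islet look only 1.3 times as intense centrally, even if its surroundings lacked the lipid entirely.

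That falls well short of the twofold difference in all five donors. The phosphatidylcholine profile differs between core and rim, and the step is fine enough to show it.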